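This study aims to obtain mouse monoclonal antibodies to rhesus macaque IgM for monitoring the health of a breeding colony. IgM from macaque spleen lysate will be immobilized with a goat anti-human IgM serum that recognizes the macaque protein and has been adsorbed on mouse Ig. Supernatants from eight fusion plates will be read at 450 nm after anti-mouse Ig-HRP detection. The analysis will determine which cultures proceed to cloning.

Absorbance arises from any retained mouse antibody, including IgM that the capture serum may bind directly despite adsorption. High readings could therefore reflect IgM secretion alone. We will screen in parallel with protein G-HRP, which ignores IgM, using F(ab')2 capture because protein G binds intact goat IgG. Lysate-dependent wells positive with both detectors will advance. Wells positive only with anti-mouse Ig will be isotyped to recover weak IgGs. Because evidence for this cross-capture is limited, each serum lot will be checked with irrelevant mouse IgM without lysate.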